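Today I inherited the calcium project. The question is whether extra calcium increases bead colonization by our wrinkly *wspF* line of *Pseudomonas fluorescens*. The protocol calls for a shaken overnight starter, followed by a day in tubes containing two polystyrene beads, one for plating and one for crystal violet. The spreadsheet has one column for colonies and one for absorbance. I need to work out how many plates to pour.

One colony column will not do. Even a starter founded from a wrinkly colony can accumulate smooth cells, probably because suppressor mutations save them the cost of matrix. Those cells can end up on beads, so a higher total with calcium might just mean more smooth cells.

The essential change is to score both forms going in and coming out. I will pour enough plates for three independent starters, sampled after breaking up aggregates, plus every harvest. Each sample gets columns for wrinkly, smooth, and smooth divided by their sum. Multiplying each bead count by its dilution factor and by recovery volume over plated volume gives colony-forming units per bead.

If the smooth share is already high in the starter, the shift preceded the treatment. If it climbs afterward, I can compare that rise with and without calcium. I will budget for a fifth to two-fifths smooth at harvest, though that range is poorly established and my plates must decide.

The stain cannot separate the types, so I will label it as whole-population biomass.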